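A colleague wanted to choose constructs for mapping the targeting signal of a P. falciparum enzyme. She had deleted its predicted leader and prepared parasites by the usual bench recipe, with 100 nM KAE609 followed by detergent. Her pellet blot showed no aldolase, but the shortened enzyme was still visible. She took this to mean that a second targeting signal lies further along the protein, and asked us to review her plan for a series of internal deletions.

Those deletions could spend months chasing a signal that does not exist. Cytosolic proteins leave saponin-treated parasites with differing ease, so one can linger at 100 nM KAE609 after aldolase has cleared, yet vanish at 1 µM. Being far above the growth EC50 offers no assurance.

Before cloning, she should retest the full-length and leaderless lines as synchronized 30–34 h trophozoites in normal-sodium medium. Her saponin must give drug-dependent aldolase release. Should aldolase persist, stage and lot need attention before dose.

Each line needs 2 h with vehicle, 100 nM or 1 µM drug, then direct addition of saponin to 0.05%, two PBS washes and solubilization in 2% SDS. She should blot equal parasite equivalents and divide each treated target/EXP2 ratio by its vehicle counterpart.

If 1 µM removes the leaderless protein while the full-length protein and luminal markers remain, no second signal is indicated. Mitochondrial and apicoplast contents can withstand this treatment. Because that dose has little testing across proteins, any remnant should plateau over additional doses before she pursues it, and could still reflect membrane association.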